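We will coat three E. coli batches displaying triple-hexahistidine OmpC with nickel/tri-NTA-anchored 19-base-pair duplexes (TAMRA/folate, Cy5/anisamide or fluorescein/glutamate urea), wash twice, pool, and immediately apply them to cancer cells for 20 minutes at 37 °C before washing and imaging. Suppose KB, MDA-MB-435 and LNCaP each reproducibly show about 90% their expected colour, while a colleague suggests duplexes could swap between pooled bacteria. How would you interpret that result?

Your colleague's suggestion comes down to how fast a duplex can move compared with the roughly 20 minutes that the batches spend together. One route is strand separation, but a typical 19-base-pair duplex in physiological salt melts well above 37 °C and should last for hours or longer. After two washes, there is also very little free strand to drive displacement.

The more plausible route is release of the whole duplex from its His tag. A single nickel-NTA contact can let go within seconds, but tri-NTA binds with roughly nanomolar affinity and has a lifetime of roughly tens of minutes to hours on one hexahistidine. Your bacteria offer three tags per OmpC and many copies of OmpC, so a loosened duplex has a good chance of rebinding locally. To swap, it must escape that surface and find a bacterium from another batch. You have added no imidazole or EDTA to speed this up, and immediate use leaves little extra time.

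The amount of exchange needed is also large. Each bacterium probably carries thousands of duplexes or more, so a few percent of foreign ones would barely alter its colour. Full mixing would give every bacterium about a third of each dye, and all three cell lines would then show much the same blend. Instead, each shows about 90% of a different, predicted colour. Unequal dye brightness could shift the exact percentages, but it would favour the same dye in every line. Since dye and ligand travel together, a transferred duplex also keeps its own pairing.

I would interpret your result as real ligand-directed recognition, with folate/TAMRA bacteria selecting KB, anisamide/Cy5 selecting MDA-MB-435 and glutamate urea/fluorescein selecting LNCaP. Swapping is at most a minor contributor under these conditions. The remaining 10% is readily explained by background adhesion or low levels of the other receptors.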